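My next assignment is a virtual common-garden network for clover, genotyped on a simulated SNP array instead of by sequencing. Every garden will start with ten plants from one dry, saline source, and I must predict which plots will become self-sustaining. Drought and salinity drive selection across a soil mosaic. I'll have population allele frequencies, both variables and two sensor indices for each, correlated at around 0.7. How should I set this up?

An array and gardens still leave me with drivers and proxies on patchy ground. In such simulations, fitting them all together blunts genomic offset, sometimes until ordinary environmental distance beats it. I should expect that here, without claiming it for real gardens.

Each variable therefore gets its own latent factor mixed model. Joining the six sets of slopes gives me B across L markers. I'll express each garden's departure from the source as d, in the fitted units, and calculate dᵀBᵀBd/L. The gardens with the lowest values will be my picks.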